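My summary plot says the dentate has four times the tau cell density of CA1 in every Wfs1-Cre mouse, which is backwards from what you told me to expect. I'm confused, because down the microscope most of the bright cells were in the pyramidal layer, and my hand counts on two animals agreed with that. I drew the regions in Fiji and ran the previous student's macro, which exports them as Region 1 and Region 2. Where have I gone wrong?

Most likely the two region labels are swapped. Your eyes and hand counts agree, and a reversal in every mouse is just what you would get if the macro numbers regions by drawing order and the previous student drew them the other way round.

To check, open one animal you counted by hand, click each entry in the ROI Manager to see which structure it outlines, and press Measure. Match those areas and your hand counts to the exported Region 1 and Region 2, then see what name your plotting sheet or script gives each. If they are swapped, rename the ROIs CA1 and DG, have the macro export those names, and rerun every animal, which is safer than flipping the columns.

If the labels are right, compare the macro's raw counts with yours. Matching counts point to the area used for density, so check the units and whether you outlined all layers of CA1 but only the thin granule layer of the dentate. If the counts differ, overlay the detections on the image. The macro may be merging packed pyramidal cells and rejecting them as too large, or counting dentate specks as cells. Watershed and adjusted size limits usually fix that.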